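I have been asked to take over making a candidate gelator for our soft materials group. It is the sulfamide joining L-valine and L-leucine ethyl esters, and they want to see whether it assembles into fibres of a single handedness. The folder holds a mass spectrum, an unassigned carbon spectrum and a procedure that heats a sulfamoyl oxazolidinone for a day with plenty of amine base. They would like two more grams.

Fibre handedness can depend on configuration, so I should not simply repeat this. A day in hot base might invert either α-carbon while leaving the mass unchanged. The warning comes only from aspartate and glutamate derivatives, but my esters have α-hydrogens too. If that old spectrum shows twinned α, β or carbonyl lines, I will suspect a diastereomer, which could be as much as half the sample.

My best move is to do the heating before any base is present. I will hold the valine ester hydrochloride, 2 M in acetonitrile, at 60 °C with 3.3 equivalents of sulfuryl chloride for 24 hours, scrubbing the fumes. Evaporation, stirring with ether, filtration and concentration should give the sulfamoyl chloride. That goes into dichloromethane with 1.1 equivalents of the leucine salt. Only once it is on ice will I add triethylamine, up to about 2.1 equivalents. After 30 minutes at room temperature, I will wash and chromatograph.

I also need a little of the D-leucine version as an HPLC spike, so that I can trust the ratios for crude and final material. Enantiomeric purity will need a chiral column.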